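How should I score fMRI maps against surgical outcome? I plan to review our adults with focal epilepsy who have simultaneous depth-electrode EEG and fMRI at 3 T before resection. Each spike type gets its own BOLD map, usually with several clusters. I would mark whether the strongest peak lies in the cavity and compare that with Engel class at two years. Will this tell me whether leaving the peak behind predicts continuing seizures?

Best answer: Split the spared peaks first. In confident maps, sparing the peak predicts poor outcome when no significant cluster is resected, but patients often do well when a weaker one is removed.

Keep maps whose two strongest cluster peaks satisfy 0.0813·z1 + 0.6135·(z1 − z2) > 1. Using Fisher's exact test on Engel I–II versus III–IV, compare only "peak removed" with "no cluster removed". Results differ between labs, so check the split in your own patients before predicting. Report near misses and weaker-cluster resections separately as indeterminate.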